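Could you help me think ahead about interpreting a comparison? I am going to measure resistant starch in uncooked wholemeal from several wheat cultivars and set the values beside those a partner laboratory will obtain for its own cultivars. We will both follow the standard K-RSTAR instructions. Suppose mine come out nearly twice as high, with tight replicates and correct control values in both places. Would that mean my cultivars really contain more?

Most people would check the controls and then run a significance test. Neither would settle this. Two lots of pancreatic α-amylase with equal labelled activity can give a twofold difference on the very same wheat wholemeal, while agreeing on kit controls and purified high-amylose bread wheat starch. Your result could reflect cultivars, enzyme lots or both.

I would proceed as follows.

1. Exchange α-amylase lot numbers. If they match, a lot difference is excluded and you can compare directly.
2. If they differ, exchange enzyme and flour. In one laboratory, digest each well-mixed wholemeal and one kit control in triplicate with each lot, holding the rest constant.
3. If only flours shift, the control has missed a lot effect. If the control shifts too, look at overall enzyme strength or preparation. Keep the datasets apart in either case.
4. Share a reference wholemeal for all subsequent runs.

If the lots agree on every flour, interpret the combined data. If they disagree, measure both sets of cultivars together with one lot and draw your conclusion from that.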